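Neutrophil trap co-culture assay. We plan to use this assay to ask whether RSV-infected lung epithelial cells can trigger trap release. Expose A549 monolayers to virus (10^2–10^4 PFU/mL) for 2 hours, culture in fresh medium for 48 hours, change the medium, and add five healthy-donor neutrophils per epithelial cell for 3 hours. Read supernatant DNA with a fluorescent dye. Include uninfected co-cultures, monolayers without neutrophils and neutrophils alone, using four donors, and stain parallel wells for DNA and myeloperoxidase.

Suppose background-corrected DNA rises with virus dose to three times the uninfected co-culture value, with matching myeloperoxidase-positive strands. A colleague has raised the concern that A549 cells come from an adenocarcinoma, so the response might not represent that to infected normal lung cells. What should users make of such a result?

Tumour cells can release factors that stimulate neutrophils, but the uninfected co-cultures contain the same A549 cells, so any such baseline effect is already in the comparison. Tumour origin alone cannot explain a signal that rises with virus dose. The monolayer-only wells account for DNA shed by infected epithelium without neutrophils, and the myeloperoxidase-positive strands support identifying the additional DNA as traps.

To mislead, the response to infection would have to be peculiar to this line. Nothing here suggests that. A549 cells support RSV replication, display viral proteins and release neutrophil-activating chemokines such as IL-8, as normal airway epithelium does. The size of the response may differ in primary cells, which would matter for estimating trap release in a patient's airway, but this assay asks whether infected epithelial cells can trigger it.

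Users should read the result as positive. RSV-infected A549 lung epithelial cultures trigger trap release from healthy human neutrophils in a dose-dependent manner, reaching about three times the uninfected signal.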